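If you grow epithelia, you assume that a tightly sealed culture is a single layer, and that any cell expressing your reporter belongs to it. But stray cells can perch on top, take up the reporter and leave the seal untouched. When real positives are rare, a method blind to position may count mostly hangers-on.

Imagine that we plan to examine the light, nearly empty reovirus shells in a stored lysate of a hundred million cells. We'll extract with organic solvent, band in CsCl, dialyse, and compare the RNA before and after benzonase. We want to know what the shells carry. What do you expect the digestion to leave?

Notice that we never observe where the RNA sits. We infer that from a test which things outside might also pass, and each one that passes raises our estimate. The shells are our sheet, and cellular material in the band is our perching cells. Expect most RNA to disappear, leaving a remnant that looks ribosomal. How easy it would be to say that the shells swallowed ribosomes!

But cellular RNA survives those same treatments with no shell there, plausibly sheltered in cellular complexes. We can't inspect each molecule's position as we could each cell's, so we leave out the capsids instead. Take a hundred million mock-treated cells through every step, collect at exactly the same height, and sequence both fractions. Only RNA enriched over that mock earns the name of candidate cargo.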